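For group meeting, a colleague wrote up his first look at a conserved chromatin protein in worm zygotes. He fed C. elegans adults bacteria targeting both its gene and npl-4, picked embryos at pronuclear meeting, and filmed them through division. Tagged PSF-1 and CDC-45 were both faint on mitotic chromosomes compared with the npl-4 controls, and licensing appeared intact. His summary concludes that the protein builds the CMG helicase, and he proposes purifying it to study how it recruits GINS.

The conclusion is premature. An embryo that builds CMG but cannot switch it on may also reach mitosis with little CMG on chromatin. Using two reporters does not help, since both share this ambiguity, and intact licensing excludes only an earlier failure.

His existing movies also start too late. Replication begins just after meiosis II, and the resulting unwinding loosens the still-condensed chromosomes. Blocking either assembly or activation extends their compact state, giving him a chance to see what has bound.

Before purifying anything, he should deplete the candidate by itself and image GINS and histone beside the polar body, from meiotic exit through decondensation. He should judge timing and GINS enrichment over the nucleoplasm against untreated embryos, an assembly block from cdc-45 RNAi, and an activation delay from mcm-10 deletion.

His proposal stands if condensation is prolonged and GINS enters the nucleus normally but stays off the chromosomes. If GINS persists on them along with CDC-45, he should study activation instead. Normal timing would be inconclusive, since depletion may be incomplete or another protein may compensate.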